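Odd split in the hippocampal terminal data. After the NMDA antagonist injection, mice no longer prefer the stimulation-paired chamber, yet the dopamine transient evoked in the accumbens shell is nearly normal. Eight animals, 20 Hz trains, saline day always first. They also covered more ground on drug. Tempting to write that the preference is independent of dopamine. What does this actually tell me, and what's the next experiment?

It tells you that a nearly normal shell dopamine transient isn't sufficient for preference under these conditions. It doesn't show independence, because dopamine could still be necessary while the antagonist blocks something downstream or alongside it.

There are three main explanations to separate.

1. The drug disrupted learning or using the chamber association. This is my best bet, since NMDA receptors support both spatial learning and accumbens plasticity, and the stimulation could remain rewarding without the mouse learning where it happens.
2. Hyperactivity diluted the preference. Mice that keep running tend toward equal time in both chambers. Check speed, crossings and visit duration in your existing videos, although a weak correlation in eight mice won't exclude this.
3. Session order contributed. Drug was always second, so habituation or carryover is confounded with treatment, especially if you switched the paired side. Look for a bias toward the previously paired chamber early on drug day.

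Next, I'd run a fresh cohort with saline and drug order counterbalanced, distinct contexts for each session, and several days of washout. Pilot a dose that leaves locomotion unchanged, and include a group given saline twice. If that group also loses its preference, repeat testing is enough to explain your result. Record dopamine during the task and compare matched trains in ΔF/F, since separate z-scoring can hide an amplitude change. If no systemic dose separates preference from locomotion, infuse AP5 into the shell, which also helps localize the effect.

To test dopamine dependence itself, infuse a D1 antagonist such as SCH-23390 bilaterally into the shell during pairing, against vehicle, and test conditioned preference drug-free the next day. Loss of preference would support a requirement for dopamine, whereas survival would justify trying broader blockade with flupenthixol.

For now, you can write that preference was absent in the antagonist session despite largely preserved evoked dopamine, noting the fixed order and increased locomotion.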